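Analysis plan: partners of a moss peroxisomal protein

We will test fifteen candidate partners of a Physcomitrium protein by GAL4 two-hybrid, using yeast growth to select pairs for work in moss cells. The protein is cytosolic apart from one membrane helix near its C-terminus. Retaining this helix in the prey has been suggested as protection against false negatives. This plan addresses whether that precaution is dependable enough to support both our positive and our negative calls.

Rationale. Omitting the helix can erase real interactions. The lettuce ER transcription factor LsNAC069 gives selective GAL4 signals while anchored, whereas fragments without the anchor region lose them, including interactions confirmed in plant cells. Retention works for that protein, and several potato and Arabidopsis relatives also give signals intact, though some close relatives perform poorly. Its benefit for a moss peroxisomal protein is therefore a working hypothesis, which we will test with paired constructs.

Constructs. The primary prey will extend through the native stop codon. The comparison prey will have the same start and end just before the helix. Baits will be full length, apart from removal of cleavable signal peptides. All GAL4 domains will be N-terminal. We will not substitute an N-terminally shortened prey, as such fragments can acquire partners that the complete protein rejects.

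Measurements. Each bait will be tested with both preys in the same run, under histidine and adenine selection. Empty vectors and an unrelated protein will serve as negative controls. Fusion expression will be checked by immunoblot.

Interpretation. Growth above controls with both preys will indicate that the anchor is dispensable for that signal. Growth with the intact prey alone will be classed as dependent on the anchor region, provided that the deletion is expressed. If it is not expressed, dependence will remain unassigned. Growth with the deletion alone will be recorded as a hit for the fragment. Pairs giving no signal with either prey will be retested with an anchorless partner, where applicable, or by split-ubiquitin.

Confirmation. Anchored preys are imperfectly selective, so yeast hits will remain provisional pending co-localization and reciprocal co-immunoprecipitation in moss. These experiments will use N-terminal tags and an anchorless control.

Decision. We will advance every candidate that gives controlled growth with the intact prey, regardless of whether the soluble fragment detects it.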